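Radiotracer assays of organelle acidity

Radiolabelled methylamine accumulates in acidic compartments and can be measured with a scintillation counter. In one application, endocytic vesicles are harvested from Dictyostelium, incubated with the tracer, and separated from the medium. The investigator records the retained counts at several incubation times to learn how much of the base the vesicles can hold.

Uptake depends on acidity surviving the harvest. Conventional KCl media can undermine this, because monovalent ions exceeding roughly 25 mM may leave vesicles aggregated and alkalinized, even after ATP is supplied. Therefore, lyse and centrifuge in cold 210 mM sucrose with 20 mM HEPES, set to pH 7.3 with Tris. Include only 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, and assay without delay. Not every laboratory sees this effect, so pilot your tracer on preparations of differing salt but equal osmolarity, with and without 2 µM nigericin.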